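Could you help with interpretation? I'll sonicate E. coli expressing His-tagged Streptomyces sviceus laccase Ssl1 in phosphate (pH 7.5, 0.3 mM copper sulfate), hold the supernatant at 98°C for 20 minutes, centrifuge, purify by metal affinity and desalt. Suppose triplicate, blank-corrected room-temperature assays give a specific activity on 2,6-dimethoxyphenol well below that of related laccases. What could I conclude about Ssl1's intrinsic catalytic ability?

Specific activity reflects intrinsic ability only if most of the measured protein is folded and carries its copper. Cooled sonication, centrifugation and desalting should do little harm, but the heat step acts on Ssl1 as well as on the host proteins it is meant to precipitate. Ssl1 is a robust, trimeric small laccase, yet it comes from a mesophile, and tolerance of roughly 60 to 70°C does not imply survival for 20 minutes at 98°C. That treatment will probably unfold most of it, disrupting the copper sites, including those between subunits. Much would be discarded in the pellet. Any inactive material remaining soluble could still bind the affinity resin through its His tag and count as protein. If only a tenth were active, specific activity would be understated tenfold, despite consistent triplicates and correct blanks.

Copper loading is a second concern. Laccases expressed in E. coli are often incompletely loaded, phosphate limits the solubility of added copper, and imidazole, if used for elution, may remove loosely bound metal. This could lower activity appreciably, although the copper supplement should help and the effect is probably smaller than that of near-boiling.

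The assay conditions also affect the comparison. Oxidation of 2,6-dimethoxyphenol depends strongly on pH and temperature, so values obtained at other enzymes' optima could differ severalfold from a room-temperature measurement.

The low value would therefore support no conclusion about Ssl1's intrinsic catalytic ability. It would most likely describe a heat-damaged preparation, even if Ssl1 also proves to be a slow enzyme. The lysate should be split and purified unheated, after about 65°C for 20 minutes, and after 98°C, with activity and soluble Ssl1 followed at each step. Once a gently prepared sample approaches four coppers per subunit, its kcat and Km can be compared with those of other two-domain laccases under matched conditions.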